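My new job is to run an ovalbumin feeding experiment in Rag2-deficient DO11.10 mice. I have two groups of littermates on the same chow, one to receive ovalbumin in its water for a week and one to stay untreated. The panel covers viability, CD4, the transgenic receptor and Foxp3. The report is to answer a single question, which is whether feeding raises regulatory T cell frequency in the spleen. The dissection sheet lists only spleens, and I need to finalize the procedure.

Before I sign off on one organ, I should think about when that goes wrong in this strain. Chow-fed animals that have never had ovalbumin can carry a higher Foxp3+ percentage among intestinal CD4+ T cells than wild-type mice, with no Tregs in the thymus and barely any in the spleen. Someone who takes the spleen as proof of a Treg-free mouse may then credit existing gut Tregs to feeding. That background differs between labs, so for an intestinal question I would check our untreated mice and use matching gut tissue as the control.

My question, though, is about the spleen. I will be comparing spleen with spleen, from mice on the same base diet, and the untreated spleen is a reasonable near-zero baseline. Whatever the intestine holds, that comparison tells me whether splenic frequency rises. Gut digests and a purified diet would add work without changing what I can conclude about it.

So my procedure is the ordinary one:

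1. I will keep both groups on their current chow and add ovalbumin to the water of the treated group only.
2. At the end of the week, I will collect spleens from both groups in the same session, make cell suspensions and lyse the red cells.
3. I will stain for viability, CD4 and the transgenic receptor, then fix, permeabilize and stain for Foxp3.
4. I will apply one set of gates throughout and calculate each mouse's Foxp3+ percentage among live, receptor-positive CD4+ cells.
5. I will subtract the untreated mean from the fed mean and give the difference with its confidence interval, showing the individual mice alongside it.

My conclusion will state whether ovalbumin feeding raised splenic Treg frequency above the untreated level, and by how much. The dissection sheet is right as written, and I will book the cytometer for spleens.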